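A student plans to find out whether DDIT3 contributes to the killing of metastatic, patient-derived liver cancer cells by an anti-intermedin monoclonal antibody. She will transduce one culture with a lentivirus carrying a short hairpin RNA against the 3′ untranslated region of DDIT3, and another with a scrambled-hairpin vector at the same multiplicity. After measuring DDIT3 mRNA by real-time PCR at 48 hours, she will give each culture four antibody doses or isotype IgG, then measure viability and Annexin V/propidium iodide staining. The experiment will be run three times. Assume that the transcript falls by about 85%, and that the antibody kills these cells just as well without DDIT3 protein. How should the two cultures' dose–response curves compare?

If the antibody kills equally well without DDIT3 protein, removing 85% of the transcript cannot protect the cells through DDIT3 itself. Residual protein, or renewed induction under stress, is equally irrelevant. Any separation of the curves would need another cause.

One candidate is silencing of unintended genes. A hairpin can repress other transcripts through short seed matches, and a scrambled control, having a different seed, does not reproduce this. To shift the curve, however, the hairpin would have to suppress a gene that limits this particular death response, and do so strongly enough to exceed the variation between runs. Most such repression is modest, and nothing here points to a relevant target. It would become a serious alternative explanation if protection appeared, but it is no reason to predict protection.

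Transduction itself could also stress the cells and alter their baseline survival. Both cultures receive vector at the same multiplicity, so this burden should be largely shared, and expressing viability relative to each culture's own isotype control accounts for small baseline differences.

The two dose–response curves should therefore overlap within experimental error. Viability should fall and Annexin V/propidium iodide staining should rise with dose to the same extent, with similar half-maximal doses and maximal killing wherever the four doses define them. The supported conclusion would be that substantial DDIT3 knockdown does not reduce killing by the antibody.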